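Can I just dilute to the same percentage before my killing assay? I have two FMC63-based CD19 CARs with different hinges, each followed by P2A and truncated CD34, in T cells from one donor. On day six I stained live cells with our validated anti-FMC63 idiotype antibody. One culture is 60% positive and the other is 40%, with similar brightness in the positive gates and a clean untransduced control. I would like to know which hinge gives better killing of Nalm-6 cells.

The usual approach is to equalize positive fractions with untransduced cells, and its weakness appears when "positive" refers only to a co-expressed marker. CD34 can stain well while one construct accumulates almost no CAR, so an expression failure passes for a hinge effect. People who cannot stain their binder should therefore run an anti-CD3ζ western blot before normalizing.

Your percentages, however, come from a validated antibody against the receptor itself. You have already shown that both CARs reach the surface at similar levels, which is more than a blot of total protein could establish. Go ahead as planned.

Mix two parts of the 60% culture with one part untransduced cells from the same donor to bring it to 40%. Calculate effector-to-target ratios from CAR-positive counts. For example, a 1:1 well with 20,000 targets needs 50,000 total T cells from either culture. Include wells with targets alone and wells with the same total number of untransduced T cells, then compare the killing curves as you normally would.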